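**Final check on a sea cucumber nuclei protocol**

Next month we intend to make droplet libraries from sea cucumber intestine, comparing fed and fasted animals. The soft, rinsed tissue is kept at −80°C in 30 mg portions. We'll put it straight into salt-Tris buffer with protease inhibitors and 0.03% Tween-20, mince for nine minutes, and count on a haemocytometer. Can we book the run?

**Best answer**

What catches my eye is a borrowed treatment strength, with no evidence that your material needs that much. Yield doesn't always level off once you've done enough, and may drop. When ketones in river organic matter are chemically tagged, a big excess of reagent gives less tagged product than a middling dose, and no one knows why.

Your possible excess is chemical lysis on top of freeze-thaw damage. You could get far fewer usable nuclei than you expect, and waste both groups.

My reason for suspicion is frozen shrimp hepatopancreas, another digestive tissue. Simply thawing it in salt-Tris releases the nuclei, and routine Tween can degrade them badly, probably because they meet it uncovered. That isn't established for your animal, so compare before booking. Alongside your protocol, prepare one portion with no detergent, mincing for 60 seconds and pipetting for 60. Filter through 40 µm, then 20 µm. If that gives more free nuclei with unbroken outlines, use it for both groups.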